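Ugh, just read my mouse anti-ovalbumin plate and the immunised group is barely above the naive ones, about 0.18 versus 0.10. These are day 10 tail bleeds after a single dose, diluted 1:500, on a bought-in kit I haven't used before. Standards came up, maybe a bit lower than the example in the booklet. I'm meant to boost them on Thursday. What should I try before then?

I'd rerun the sera at lower dilutions. Day 10 after one dose is early for IgG, especially with little or no adjuvant, so 1:500 may simply be too dilute. A weak primary response is quite compatible with a good boost.

Run threefold dilutions from 1:50 to 1:1,350, with naive sera treated identically, since background will rise too. For duplicate 100 µL wells, put 7 µL of serum into 343 µL of diluent, then carry 110 µL into 220 µL at each step. If serum is short, try a pool from each group first. Include fresh standards and, if you can borrow one, a known anti-OVA serum.

That plate and the booklet should separate the main possibilities:

- The response is real but small. The immunised sera will pull away from the naives at 1:50 and titrate down, so just use the lower dilution for early bleeds.
- The kit detects the wrong isotype. Check this before using more serum, as anti-OVA kits are often specific for IgE, IgG1 or IgG2a. Alum mainly gives IgG1, and C57BL/6 mice make IgG2c instead of IgG2a. Total IgG or IgG1 is usually the best choice.
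- The assay is a little weak. Booklet curves are only examples, so I'd only suspect this if the top standard is below about 1.0 or the known positive reads poorly. Bring reagents to room temperature and allow the full development time.
- The priming was poor. If everything is flat at 1:50 with a working positive, review the dose, route and adjuvant preparation, since OVA alone is weakly immunogenic.

Unless you find an immunisation error, boost on Thursday as planned. Take a small bleed beforehand if your protocol's volume limits allow, then another 7 to 10 days later, and run them together. Titrate the post-boost sera from 1:100 to about 1:100,000, as titres should rise sharply. If those are flat too, try plates coated with your own OVA at 5 µg/mL and an anti-mouse IgG conjugate before repeating the immunisation.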